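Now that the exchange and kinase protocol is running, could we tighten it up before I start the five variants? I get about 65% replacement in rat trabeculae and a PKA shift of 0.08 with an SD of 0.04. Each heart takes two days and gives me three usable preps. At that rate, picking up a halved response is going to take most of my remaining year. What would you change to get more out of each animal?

I would first try to enlarge the PKA shift by lowering starting phosphorylation. At 80% power and an SD of 0.04, detecting a halving takes about 17 preps per group with your 0.08 shift, but about nine if you reach 0.12, before allowing for clustering and multiple comparisons.

1. Spend one or two hearts checking phosphorylation by Phos-tag before exchange, after exchange and after PKA. The remaining 35% native troponin I is probably well phosphorylated, and kinases in fresh tissue may phosphorylate the incoming protein if ATP is present, even at 4 °C.
2. If phosphorylation is substantial after exchange, wash out ATP and EGTA and apply 3,000 units/mL lambda phosphatase with 1 mM MnCl₂ for one hour at room temperature. Wash thoroughly and record the baseline promptly to limit rephosphorylation. Other myofilament proteins lose phosphate too, so treat all groups identically. Exchange without ATP is an alternative if the incoming protein carries most of the phosphate. If final phosphorylation is incomplete, use fresh PKA or incubate longer.
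3. Aim for 80% replacement using thin trabeculae and overnight exchange with about 1 to 2 mg/mL complex. Residual wild-type protein dilutes any variant effect.
4. Measure each prep before and after PKA at a fixed sarcomere length, using one batch of solutions with points clustered around pCa50.
5. Cut thin papillary strips too, and store skinned spares in 50% glycerol relaxing solution at −20 °C for a week or two. Validate them with wild type first.
6. Spread variants and wild type across hearts, and include heart in the analysis.

If the shift stays small, screen all five with about six preps each and confirm the best two in a fresh series.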